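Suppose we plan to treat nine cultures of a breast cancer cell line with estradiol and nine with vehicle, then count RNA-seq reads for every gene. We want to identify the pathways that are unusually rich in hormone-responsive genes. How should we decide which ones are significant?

Cultures of a single line tend to resemble one another closely. Read sampling gives a count of mean μ a variance of μ, and differences between cultures add φμ², so variance = μ + φμ². Here φ is the dispersion, which edgeR estimates.

In counts simulated with φ ≤ 0.01, sample-permuting gene set enrichment analysis (GSEA) with signal-to-noise scores yields many false enrichments despite ample replicates. These fade as φ rises and are scarce or gone at 0.3. Cell lines typically lie between, at roughly 0.02–0.13, and whether real cultures suffer is unsettled.

We therefore need a negative control. If a fraction p of genes responds, a random set of m genes contains pm responders on average, which is no excess. A sound enrichment test should almost never call it.

It follows that we should run our usual analysis on about 100 random sets, sized like our pathways, and redraw them a few times. If almost none reach a false discovery rate below 0.05, we keep sample permutation. If many do, we use unweighted preranked GSEA and verify the main estradiol pathways with camera, which accounts for gene correlation.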